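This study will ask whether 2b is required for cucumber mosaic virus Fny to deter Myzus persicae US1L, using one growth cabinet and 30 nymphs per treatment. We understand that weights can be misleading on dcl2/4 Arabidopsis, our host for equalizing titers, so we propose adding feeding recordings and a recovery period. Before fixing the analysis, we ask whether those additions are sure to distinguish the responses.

In this system, the added measurements do distinguish them. Intact and 2b-deleted virus both restrict growth on dcl2/4, but only the latter reduces feeding. The measurements will not prove poisoning, which sustained feeding without recovery only suggests.

Mock, intact and deletion treatments of Col-0 and dcl2/4 will occupy the cabinet together, because separate batches could contribute to differences between hosts. Titers will be verified.

Three outcomes will be compared with genotype-matched mocks. The first is five-day growth of day-old nymphs, expressed as (ln final weight − ln initial weight)/5. The second is growth after all groups move to healthy Col-0. The third is phloem ingestion time in 12-hour electrical penetration graphs from about 15 adults per treatment, analyzed in total and by half.

Intact virus in Col-0 will define normal deterrence, and recovery alone will not count as a match. We will declare 2b dispensable as a trigger in dcl2/4 if the deletion virus reproduces that reference's slow growth, reduced ingestion and recovery.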